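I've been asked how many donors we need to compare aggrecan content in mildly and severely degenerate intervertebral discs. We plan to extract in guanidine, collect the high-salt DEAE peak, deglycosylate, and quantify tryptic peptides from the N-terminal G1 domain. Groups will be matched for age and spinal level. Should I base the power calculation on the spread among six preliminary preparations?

Most people would worry first about confounding by age, but the matching covers that. I'm more concerned that we'll measure a recovered portion, and that the disease may alter what is recoverable. When that happens, the worst samples can lose the most, and replication only makes the biased answer more precise. Lungs badly injured by mineral fibres can give unremarkable immune cell counts when washed out, possibly because the injury itself traps the cells.

For us, recovery depends on glycosaminoglycan chains, and degeneration involves proteases that cut G1 away from them. Severe discs might therefore look poorer in G1 than they are. My estimates of effect size and variance would both partly describe the fractionation.

In aneurysmal aorta, enough cleaved G1 elutes early to make its signal weaker in the high-salt peak than in the extract, despite about threefold enrichment of proteoglycans overall. C-terminal G3 tends to rise, so totals can look unchanged. For discs this is only a suspicion, and I'll use the preliminary preparations to test it. From both grades I'll keep extract, flow-through, and early and late peaks, digest them identically, and compare each domain at equal peptide loading. If appreciable G1 comes off before the late peak, I'll assay it in unfractionated extract and calculate donor numbers from those values.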